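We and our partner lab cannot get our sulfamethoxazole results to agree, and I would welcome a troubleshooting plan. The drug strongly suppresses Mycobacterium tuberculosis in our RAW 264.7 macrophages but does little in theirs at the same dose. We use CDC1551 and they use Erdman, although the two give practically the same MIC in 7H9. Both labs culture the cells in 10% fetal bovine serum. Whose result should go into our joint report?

The usual first move is to swap macrophage stocks and repeat the broth MICs, but 7H9 will keep hiding the likeliest cause because it lacks vitamin B12. Host cells appear to deliver B12, which shuts down the methionine synthase MetE. Strains with working MetH cope. CDC1551 has defective MetH, so its folate is presumably stranded as methylfolate, leaving it far more vulnerable to sulfonamides.

Verify that their Erdman has intact metH. Then measure both strains' MICs side by side with no supplement, with B12, and with B12 plus 1 mM L-methionine. Work upward from 1 µM cyanocobalamin, away from light, until the MIC stabilizes. Cover 0.03–64 µg/mL sulfamethoxazole, and accept only series whose drug-free wells grow.

Take the ratio of the unsupplemented MIC to the B12 MIC. I expect it to be large for CDC1551 and near one for Erdman. If methionine fails to erase the difference, starvation alone is unlikely.

Finish with both strains in one macrophage stock, keeping the serum and comparing treated and untreated colony counts at 0 and 72 hours. Report both, because yours alone could overstate the drug's reach.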